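If drug-treated cancer cells form colonies in soft agar and untreated ones don't, you'd assume that the drug conferred a new ability. But a few days of reduced serum during treatment can suppress the controls, even though the agar has full serum. Nobody knows why. The general point is that a comparison inherits whatever came before the measurement. Now try some mice.

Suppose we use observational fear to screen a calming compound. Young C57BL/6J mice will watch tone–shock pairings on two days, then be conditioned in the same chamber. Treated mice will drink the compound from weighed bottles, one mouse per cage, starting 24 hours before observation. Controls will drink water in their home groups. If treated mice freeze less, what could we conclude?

Our arms reach an identical test from different living conditions, and the effects of such conditions can linger. Caging stands where serum stood, and freezing replaces colony counts. This time, however, the history burdens the treated arm alone. We'd expect lower freezing even from an inert compound, and might credit it with calming the mice. So we couldn't conclude that it works.

You see, C57BL/6J observers kept alone from a day before observation acquire fear more weakly, even though people use brief isolation to encourage social interest. The evidence is modest, and the mechanism unknown. Keep both arms with familiar cagemates, about four together, before and between sessions. Dose by a route that permits this, give controls vehicle the same way, and limit the solitary wait before conditioning to about 15 minutes.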